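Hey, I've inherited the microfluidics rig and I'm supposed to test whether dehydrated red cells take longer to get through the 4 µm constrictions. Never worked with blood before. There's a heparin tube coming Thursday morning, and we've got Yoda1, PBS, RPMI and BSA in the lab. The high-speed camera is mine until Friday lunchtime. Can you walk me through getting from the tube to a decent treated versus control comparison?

Treat the cells in saline with 2 mM calcium and add BSA only afterwards. Yoda1 dehydrates them by letting calcium in, so standard PBS won't work, and BSA can soak up the drug. In RPMI-based medium, dehydration can take hours, probably because calcium is low.

Before Thursday, sort out human blood approval and waste disposal, test the rig, and make 5 mM Yoda1 in DMSO. Make or borrow the saline (in mM, 149 NaCl, 4 KCl, 2 calcium chloride and 2 HEPES, pH 7.4).

- Spin 1 mL of blood at 500 g for 5 minutes. Remove the plasma and pale buffy coat generously, because white cells clog constrictions. Wash three times in 10 mL of PBS, then once in the saline.
- Meanwhile, block the chip and tubing with filtered 1% BSA in PBS for 30 to 60 minutes, then flush with saline.
- Add 50 µL of packed cells to 5 mL of saline for about 1% hematocrit. Give 1 mL portions either 1 µL of Yoda1 stock (5 µM final) or 1 µL of DMSO, mixing immediately.
- Incubate for 30 minutes at 37 °C, staggering the tubes so each waits equally long.
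- Dilute about tenfold into filtered saline with 0.1% BSA, keeping Yoda1 or DMSO present, and run promptly. Remix often, as cells settle.
- Use constant pressure if available, starting around 10 to 20 mbar and 2,000 frames per second. Adjust until control transits span at least ten frames, then leave the settings alone.
- Record a few hundred single cells each for control, treated and control again, flushing well between. Disagreeing controls suggest fouling or carryover.

Check dehydration first, since Yoda1 can make cells spiky before they lose water. Put 20 µL of each incubation into 200 µL of 40% PBS in water. Spin after 10 minutes. The treated supernatant should be clearly paler. If not, try 15 µM Yoda1.

If you must use RPMI, choose HEPES-buffered, since bicarbonate medium turns alkaline on the bench. Onset at this dose without protein is uncertain, so check at 30 minutes and 6 hours, and keep a sterile treated and control pair at 37 °C for Friday morning.

Compare median transit times, normalized for approach speed, and count stuck cells separately. Shrunken cells are smaller as well as stiffer, so slowing isn't guaranteed. Analyze a clip on Thursday and refrigerate the remaining blood for a Friday morning repeat. With one donor, this is a pilot.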